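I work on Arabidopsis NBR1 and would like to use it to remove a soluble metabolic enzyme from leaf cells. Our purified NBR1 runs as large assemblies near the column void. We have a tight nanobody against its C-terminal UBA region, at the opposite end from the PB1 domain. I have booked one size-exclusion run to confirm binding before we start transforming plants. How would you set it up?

Book several runs, because you also need to learn whether NBR1 stays assembled. In the related receptor p62, a UBA nanobody can break up oligomers without any change to PB1. That evidence concerns one binder, so NBR1 needs its own test.

Prepare a PB1 interface mutant, confirm that it assembles poorly, and run it and wild type separately. These mark your range better than globular standards. Run nanobody alone, then titrate it into fixed NBR1 until it exceeds the subunits, with free binder well above the dissociation constant.

Collect everything through the free-nanobody peak. Look especially at and just ahead of the mutant's position, since losing assembly can far outweigh gaining a nanobody. Check on gels that any NBR1 leaving the void reappears at full length, and confirm particle loss by negative-stain microscopy.

If assemblies survive, try the degrader transiently, using NBR1 fused directly to your targeting module as a positive control. If they disperse, find another binder before making plants. Your soluble enzyme is unlikely to supply the receptor clustering that autophagic capture needs.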